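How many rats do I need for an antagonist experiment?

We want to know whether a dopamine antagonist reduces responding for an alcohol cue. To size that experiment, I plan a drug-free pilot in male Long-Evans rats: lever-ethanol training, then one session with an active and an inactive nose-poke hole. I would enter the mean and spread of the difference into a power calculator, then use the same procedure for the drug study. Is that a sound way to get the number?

Change the pilot first. Your calculation needs a baseline preference for the drug to reduce, and one session may not show it. In non-deprived males of this strain trained with unsweetened 15% ethanol, conditioned reinforcement can go undetected on the initial test, including after brief habituation to the holes. It is seen in sign-trackers alone, and in only some later sessions. A near-zero estimate could give you an enormous sample size or persuade you to drop a workable project.

Here is how I'd run it.

1. Train both paired and unpaired rats, and note which ones engage the lever. These are the sign-trackers.
2. Decide on your summary score, group contrasts and correction for multiple comparisons before collecting any pokes.
3. Install the lever where the fluid port sat, between the two holes.
4. Test daily for about four days, ethanol-free. The lever appears for 2.5 seconds following each of the first three active pokes and on a variable-ratio 2 schedule thereafter. Inactive pokes have no consequence. Allow 30 minutes from the first active poke, and stop at 60 if it never happens.
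5. Graph active minus inactive pokes for every session and group, with confidence intervals and with sign-trackers shown on their own. You need this local check because labs report different patterns, and one-day protocols that suit food cues may not transfer.
6. Base the power calculation on the sign-trackers' prespecified score, its variability and the smallest reduction you care about. Picking the best day would exaggerate the baseline, and that day may not be best next time.
7. Divide the number of sign-trackers required by the fraction of paired rats that sign-track, to estimate how many to train.

Size the antagonist experiment after the full pilot, and budget four test days for both vehicle and drug groups.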